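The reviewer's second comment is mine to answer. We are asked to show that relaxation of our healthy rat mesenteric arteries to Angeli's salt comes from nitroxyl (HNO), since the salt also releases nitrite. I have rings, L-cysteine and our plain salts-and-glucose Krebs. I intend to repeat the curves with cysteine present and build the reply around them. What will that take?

I need EDTA in the Krebs first. Without a chelator, cysteine leaves this response intact in healthy rat mesenteric arteries, and I could end up wrongly conceding that nitrite is responsible. EDTA restores the inhibition. I'll start near the conventional 26 µM and adjust if needed.

Then I'll record full curves with and without 3 mM cysteine, added five minutes ahead, counting a rightward shift or a smaller maximum as inhibition. Cysteine isn't specific enough for proof, so if I see either, our reply will say that the result supports HNO.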